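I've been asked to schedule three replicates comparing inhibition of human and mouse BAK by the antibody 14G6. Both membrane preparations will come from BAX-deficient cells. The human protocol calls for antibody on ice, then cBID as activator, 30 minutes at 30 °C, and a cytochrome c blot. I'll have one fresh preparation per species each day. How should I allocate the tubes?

The obvious worry is that BAX could release cytochrome c regardless of the antibody, but these cells have none.

What bothers me more is that two different targets will share a procedure developed for one. Whichever lies further from its best conditions gets marked down, and replication just repeats the bias. I remember this from lung cell culture: stem-cell-derived alveolar cells lose identity markers when given the fibroblasts that primary cells need, so identical treatment makes them seem a poorer match than they are.

My equivalent of those fibroblasts is the ice bucket. Human BAK binds 14G6 well there, but mouse BAK binds slowly, possibly because a loop beside the epitope is harder to displace. Once cBID goes in, irreversible activation races the antibody. I'd get three agreeing blots and wrongly conclude that it can't inhibit the mouse protein.

So I can't score reactivity without a pre-incubation at assay temperature. Each day I'll split both preparations between ice and 30 °C, allowing 30 minutes with 5 µg antibody per 50 µL before any cBID. Each species and temperature needs tubes with and without antibody, each with and without activator, making sixteen daily. I'll reserve material for native gel shifts and report inhibition separately for each pre-incubation temperature.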